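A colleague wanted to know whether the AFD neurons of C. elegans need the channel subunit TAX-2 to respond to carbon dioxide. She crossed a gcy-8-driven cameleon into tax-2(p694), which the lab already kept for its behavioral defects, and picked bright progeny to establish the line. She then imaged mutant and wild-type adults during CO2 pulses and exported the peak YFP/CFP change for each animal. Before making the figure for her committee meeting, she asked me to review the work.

A figure made now could wrongly declare AFD's late calcium rise independent of TAX-2. The p694 allele is a promoter deletion, and its behavioral defects do not prove that AFD has lost all TAX-2 function. Normally AFD dips at CO2 onset, rises late, and spikes on removal. The rise is enhanced in p694 but absent in the null, tax-2(ot25). Both appear to lose the dip, and neither loses the whole response. Her peaks would also obscure this, because the spike is normally three to four times the rise. I recommended these steps.

1. Cross the same sensor into ot25 and image it alongside p694. The null tests requirement, while p694 gives a comparison at normal brightness.
2. Keep and genotype dim progeny, and confirm both alleles by sequencing. The gcy-8 promoter depends on tax-2, so picking bright worms may discard null homozygotes.
3. Measure baseline brightness, lengthen exposures for the null, and give each mutant wild-type controls at matching settings.
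4. Record roughly 10–20 animals per genotype over several days, using three-minute pulses of 3% CO2 in 21% O2 and mock switches.
5. Calculate (Rf − R0)/R0 from YFP/CFP for each phase, adjusting these windows to the wild-type traces.

| Phase | R0 | Rf |
|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Rise | Last 30 s before onset | Last 30 s of pulse |
| Spike | 16–8 s before removal | 8–16 s after removal |

Before calling a phase absent, she should check that a wild-type-sized change would exceed the noise in the dim recordings. Shared defects are her firmest evidence, and anything surviving in the null suggests another pathway. Why the alleles disagree is unresolved. AFD-specific rescue would help test it, once she has checked whether the rescue promoter also needs tax-2.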